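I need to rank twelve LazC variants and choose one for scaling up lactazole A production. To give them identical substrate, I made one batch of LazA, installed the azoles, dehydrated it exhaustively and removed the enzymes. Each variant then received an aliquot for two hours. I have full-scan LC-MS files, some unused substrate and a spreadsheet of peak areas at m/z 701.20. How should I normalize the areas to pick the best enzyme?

Hold off on normalizing, because your spreadsheet probably tracks a minor product. You dehydrated the batch without LazC. Under those conditions all five free serines react, even with the native azoles in place, so cyclization should mainly give Dha4-lactazole, 18 Da below your target. Your areas may largely reflect how little native-pattern substrate was available.

1. Measure the unused substrate. After allowing 20.026 Da per azole, divide the remaining mass loss by 18.011. About 90 Da means five dehydrations, while the native four would give 72 Da.
2. Subtract the leader amide mass and 18.011 Da from the neutral substrate mass to predict what your variants actually made.
3. Reintegrate every file at m/z 692.20, 701.20 and 710.21, using windows about 0.1 wide. These cover the overdehydrated, native and underdehydrated 2+ ions.
4. Integrate the released leader, and survey about ±100 m/z around the 4+ precursor for remaining intermediates. This shows which variants are active, although mostly on a substrate you do not intend to use.
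5. Repeat the screen under production conditions. Give unmodified LazA all the enzymes at once, at 1–2 µM each, with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP. Incubate overnight at 25 °C. Avoid the shortcut of adding dehydratase and LazC together to a shared azole stock, since that favors a product 18 Da too heavy.
6. Verify native product against an authentic standard by retention time and fragmentation, and assign the side products by MS/MS.
7. Divide each native area by that of an internal standard, express it relative to wild-type LazC, and report the side products alongside it.

Dehydration and ring closure appear to compete, so a variant with a different speed might change purity as well as yield. That mechanism is inferred, and your repeated screen will show whether it affects the choice.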